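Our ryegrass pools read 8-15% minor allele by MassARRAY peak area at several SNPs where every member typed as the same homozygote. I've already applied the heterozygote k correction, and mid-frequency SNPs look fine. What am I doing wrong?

You're most likely missing a correction for homozygotes reading away from 0 and 1. The k correction fixes unequal response between alleles, but it can't remove signal that appears when an allele is absent. Baseline noise or an overlapping peak inflates frequencies near zero, while at middle frequencies the effect largely cancels or is absorbed into k.

The quickest test is to calculate the same proportion from the raw areas of the individual homozygotes, since the genotype caller can ignore a small second peak. If they also read 8-15%, the offset belongs to the assay.

In that case, subtract each peak's exported area uncertainty from its area in individuals and pools, set negatives to zero, and recalculate the proportions. The gain may vary by panel, so check that the homozygote clusters tighten. Then replace k with a calibration on each SNP's three genotype means. For diploids, map the AA, AB and BB means to 0, 0.5 and 1, interpolate pools linearly between them, and set anything beyond the ends to 0 or 1.

The spectra should show where the offset comes from. No distinct peak, with worse readings in weak wells, means baseline noise. If subtracting the uncertainty doesn't help, estimate that area from the homozygotes and subtract it instead. A distinct peak that scales with the main one suggests a salt adduct, about 22 Da heavier for sodium or 38 Da for potassium, so improve the resin cleanup. A peak that also appears in water suggests an overlapping primer, primer self extension or contamination. Try fresh reagents and run the assay alone, redesigning it if the peak persists.

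If the individuals are clean and only the pools show it, compare their intensities. Weak pool reactions suffer more from the same background, so clean up the DNA and match its concentration to the individuals. If the pools are strong and have a real second peak, remake one from the typed DNAs. Losing the peak points to contamination or a stray plant in the original pool, which happens easily with intermingled ryegrass tillers.

For the next run, mix opposite homozygotes to give 0, 5, 10, 25, 50, 75 and 100% of one allele, and run them alongside the pools with about four PCR replicates each. Reading pools from that curve handles background and allele bias together, so don't apply k as well. The low standards also show whether subtraction erases real rare alleles. Treat anything within three standard deviations of the zero standard as undetected, and replace assays whose offset varies between runs, or move them to amplicon sequencing.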